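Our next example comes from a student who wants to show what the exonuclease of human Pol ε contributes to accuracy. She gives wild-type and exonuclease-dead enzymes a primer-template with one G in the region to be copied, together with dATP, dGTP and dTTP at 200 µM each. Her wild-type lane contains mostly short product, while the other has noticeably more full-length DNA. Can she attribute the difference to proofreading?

Always ask which base the enzyme faces. Had it been C, with dGTP withheld, wild type could have slipped through by inserting A, about as often as its exonuclease-dead partner. Hers is G, so that concern does not apply. The straightforward reading is right: editing removes wrong nucleotides and keeps wild type stalled.

She can now put a number on it in the standard way. She balances the enzymes by their activity with four dNTPs, keeps her three-nucleotide mix at 200 µM, and uses DNA in several-hundredfold excess to discourage rebinding. At 37 °C, she takes four samples a minute apart. She divides full-length signal by full-length plus stalled signal and multiplies by 100, leaving unused primer aside. Provided products grow, primer remains abundant and the percentage is steady, she averages. An upward trend means she should use less enzyme or stop sooner.

Remember that not every laboratory sees the same pattern. When you try this, run both enzymes on your own template before relying on it.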